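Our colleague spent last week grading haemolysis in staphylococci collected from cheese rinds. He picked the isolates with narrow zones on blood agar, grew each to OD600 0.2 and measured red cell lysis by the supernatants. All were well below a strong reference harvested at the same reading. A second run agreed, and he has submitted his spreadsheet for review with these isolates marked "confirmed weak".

The repeat shows that activity is reproducibly low at one early harvest. It cannot exclude strains that become strongly haemolytic in denser culture. That occurs in *Brachyspira hyodysenteriae*, even with weak plate zones, although it is untested in these isolates.

He should select an additional, later harvest from growth curves and include density-matched strong and weak controls at both points. "Weak" should stand only where lysis remains clearly below the strong reference at both. Isolates that draw level should be recorded as strong in capacity and flagged as density dependent.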